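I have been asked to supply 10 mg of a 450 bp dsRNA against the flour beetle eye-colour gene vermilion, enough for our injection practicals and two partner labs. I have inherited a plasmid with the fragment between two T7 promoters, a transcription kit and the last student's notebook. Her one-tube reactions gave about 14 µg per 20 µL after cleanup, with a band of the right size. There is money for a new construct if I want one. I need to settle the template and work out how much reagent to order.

Her yield implies about 14 mL of reaction, but I should fix the template before multiplying. Its promoters face each other, which costs yield in vitro, probably because opposing polymerases interfere. Outward-facing promoters, each with its own target copy, should give roughly three to seven times more.

From left to right, I will build:

1. Three tandem terminators (T7, rrnB T1, T7) that stop leftward transcription.
2. The target, with sense on the top strand.
3. A leftward T7 promoter, which makes antisense RNA.
4. A spacer of about 225 bp.
5. A rightward T7 promoter, which makes sense RNA.
6. The target again, with sense on top.
7. Three terminators oriented rightward.

The copies must be direct repeats. If I invert one, both promoters make the same strand. Repeats can hinder gene synthesis, so I may need to assemble the halves separately, and I will verify that both survive cloning.

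I will linearize in the backbone, keeping the terminators attached, and transcribe 250 fmol per 20 µL for two hours at 37°C. Then I will treat with DNase and RNase T1 before purifying. Terminators give fewer apparent multimers than run-off transcription, but only if I trim away the variable single-stranded tails they leave.

I will measure after purification so that unpaired RNA does not count:

dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

On a native gel, I will look for slower bands that suggest multimers and for shorter duplexes, then estimate the full-length fraction. The volume to order, in millilitres, is 10 mg divided by my pilot's full-length yield in mg per mL.

The evidence for this layout is narrow, and longer incubations might shrink its advantage. I will therefore run her plasmid beside mine in the pilot before buying anything in bulk.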